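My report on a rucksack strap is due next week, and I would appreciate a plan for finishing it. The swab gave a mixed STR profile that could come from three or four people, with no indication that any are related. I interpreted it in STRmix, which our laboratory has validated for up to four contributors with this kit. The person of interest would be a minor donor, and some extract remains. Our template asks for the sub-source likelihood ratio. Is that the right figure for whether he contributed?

Yes, use the sub-source LR as your template asks.

The label deserves suspicion when the calculation behind it combines loci without holding the person in one contributor position. That happens with MaSTR's Simple LR, which has been labelled "sub-source" and can exceed 1 for non-contributors when the count is too high. MaSTR users should report its Overall LR instead.

You used STRmix, whose sub-source LR already combines whole-profile results over the possible contributor orders. It therefore addresses whether he contributed in any position. Its sub-sub-source figure concerns a particular assignment of contributors to components, so switching to that would answer a narrower question.

You can finish the case in the ordinary way.

1. Write down the propositions. For three contributors, compare him and two unknown people with three unknown people, all unrelated. Add one unknown to each side for four.
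2. Review the run diagnostics, and check that the mixture proportions and genotype weights make sense against the electropherogram.
3. Obtain the sub-source LR under both plausible counts, and disclose any change in conclusion. This is good practice in any program, since too low a count can exclude a true minor donor.
4. Confirm that his apparent share and the DNA amount lie within your validated range. If your procedure includes simulated non-contributors, run them as normal. No more than about 1/x should give an LR of x or higher.
5. Repeat the interpretation as your procedure requires, and compare the difference with your validated run-to-run variation. If his component is at trace level, consider amplifying the remaining extract, because dropout can strongly affect the result.
6. Enter the sub-source LR with your usual population settings and reporting conventions, state the propositions and software version, and submit the file for technical review.

Neither your template nor your choice of statistic needs to change.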